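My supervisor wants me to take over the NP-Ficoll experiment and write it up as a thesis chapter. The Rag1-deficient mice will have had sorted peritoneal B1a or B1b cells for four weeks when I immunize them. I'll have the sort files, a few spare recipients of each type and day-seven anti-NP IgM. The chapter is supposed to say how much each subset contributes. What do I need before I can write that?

I need to know what is living in those mice at the end. Rag1-deficient hosts given B1a cells can turn out to carry B1b cells too, and then a titer from my B1a group would have no clear owner. Reports conflict between labs and the pattern isn't established for NP-Ficoll, so I'll measure it.

The spare recipients will stay unimmunized. At the final bleed, I'll collect two 2 ml PBS lavages from every mouse. My B1 gate will be CD19-positive, CD43-positive, CD23-negative, IgM-high and IgD-low or negative, with an isotype control placing the CD5 cutoff. Each subset's number is its share of live cells times the live lavage count.

If the recovered cells match my sort files, I can compare groups directly. If they're mixed, equal titers won't mean equal contributions. Plotting IgM against counts won't rescue the claim either, since staining gives me phenotype without ancestry. I would then propose trying a small, congenically marked B1b spike-in to look for outgrowth, and write the chapter in terms of the populations transferred.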